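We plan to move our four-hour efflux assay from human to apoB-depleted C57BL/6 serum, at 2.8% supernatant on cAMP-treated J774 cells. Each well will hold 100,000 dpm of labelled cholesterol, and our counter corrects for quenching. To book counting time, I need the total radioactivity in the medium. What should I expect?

Best answer: Serum quenching might worry people, but your counter handles that. The species change resembles cases where a calibration conceals which route does the work, as when gene delivery doses set on ordinary cells fail on cells lacking the better receptor.

That trouble requires an answer that depends on the route. It would arise if you assigned your efflux to ABCA1, which supplies only about 1 point (range 0–2) with mouse serum, severalfold less than human experience can suggest. But you need total radioactivity, and a labelled molecule counts equally however it leaves.

Multiply the load by the usual total for mouse serum, 10–12%. Expect roughly 10,000–12,000 dpm above the serum-free blank, scale for the fraction of medium that you count, and book the counter as usual.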